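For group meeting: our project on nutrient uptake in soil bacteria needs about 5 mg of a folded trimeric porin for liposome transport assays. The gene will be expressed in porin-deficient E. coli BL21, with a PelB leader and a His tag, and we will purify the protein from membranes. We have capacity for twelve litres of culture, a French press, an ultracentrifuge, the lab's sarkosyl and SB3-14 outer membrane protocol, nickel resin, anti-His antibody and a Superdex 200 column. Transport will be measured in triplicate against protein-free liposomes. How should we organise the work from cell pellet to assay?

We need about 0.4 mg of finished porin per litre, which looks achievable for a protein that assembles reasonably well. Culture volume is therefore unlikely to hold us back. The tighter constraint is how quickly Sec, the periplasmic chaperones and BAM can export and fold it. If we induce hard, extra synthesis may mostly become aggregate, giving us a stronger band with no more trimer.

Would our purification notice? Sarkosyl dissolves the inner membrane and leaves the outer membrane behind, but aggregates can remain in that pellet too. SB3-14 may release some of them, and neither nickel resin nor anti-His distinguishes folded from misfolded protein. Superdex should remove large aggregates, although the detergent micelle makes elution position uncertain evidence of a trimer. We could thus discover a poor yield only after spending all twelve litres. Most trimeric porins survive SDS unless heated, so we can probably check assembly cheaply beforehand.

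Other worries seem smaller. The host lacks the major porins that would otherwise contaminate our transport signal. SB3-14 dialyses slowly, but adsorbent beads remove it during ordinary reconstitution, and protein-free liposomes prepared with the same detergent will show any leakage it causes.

Before using an extract to judge assembly, we should ask whether each step leading to it is needed and harmless. Sarkosyl only provides enrichment, which our two columns can also supply. It also has a drawback that only experiment revealed, and on limited evidence so far: some recombinant porin may become stuck in the pellet afterwards, even though SB3-14 would have dissolved it from total membranes. This is not a general rule for porins, but a pilot using only our usual route would make it look like failed folding.

We will induce a small culture gently, use the French press, clear debris and ultracentrifuge the membranes. Half will receive 1% SB3-14 directly and half will receive sarkosyl first. We will blot matched amounts of all soluble and insoluble fractions, boiled and unboiled, and keep sarkosyl for the full batch only if trimer recovery is comparable.

Nickel and Superdex follow in detergent. We will reconstitute the trimer fractions and measure transport in triplicate against protein-free liposomes prepared the same way.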